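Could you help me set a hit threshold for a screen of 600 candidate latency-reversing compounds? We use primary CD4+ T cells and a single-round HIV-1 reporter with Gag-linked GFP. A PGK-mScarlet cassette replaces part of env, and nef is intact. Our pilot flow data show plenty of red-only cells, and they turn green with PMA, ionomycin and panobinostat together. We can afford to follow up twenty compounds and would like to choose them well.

Move PGK-mScarlet downstream of the second tat and rev coding exons before setting any threshold, and accept losing Nef. It currently occupies their intron, where it can deplete both proteins. Your silent cells may therefore reflect a vector defect, and good compounds could score as misses. Your control cannot exclude this, because activators plus a histone deacetylase inhibitor can largely override Tat deficiency.

1. Keep env disabled by a separate deletion, leaving the splice sites, Rev response element, polypurine tract and 3′ LTR intact.
2. Because the placement effect has not appeared consistently across labs, transfect both versions alongside their parent and measure spliced tat/rev relative to gag. Low RNA plus a weak response to PMA and ionomycin alone implicates the construct.
3. Titrate both versions, scoring double-positive cells over all red cells. Compare them at equal percentages of red cells, since latency falls as inoculum rises.
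4. Screen aliquots of one transduced pool per donor, with same-day vehicle wells, because silent cells can activate unaided.

Then set your threshold from vehicle variation with the validated reporter, and choose the twenty largest reproducible gains above it.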